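How much of a protein's behaviour belongs to the tube we put it in? I'd like you to consider two cases.

Small antibody fragments chosen for binding a purified, supposedly empty receptor sometimes recognise it on cells only when a drug is supplied. Leftover purification drug may explain this, or detergent may alter the receptor's shape. Nobody knows which.

Gephyrin, a scaffold at synapses, can mislead too. Its purified trimers and its partner collybistin run separately through a sizing column in plain buffer, yet assemble when brain lipids are included, probably through a contact between gephyrin molecules. In both cases, the preparation helps decide who counts as a partner.

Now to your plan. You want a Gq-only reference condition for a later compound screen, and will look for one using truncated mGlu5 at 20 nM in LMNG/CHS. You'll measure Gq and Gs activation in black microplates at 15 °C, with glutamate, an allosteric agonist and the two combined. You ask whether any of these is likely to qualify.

You too will be classifying partners outside their native setting, where lost contacts or altered shape can conceal an interaction. The antibody case warns that ligand dependence may not carry over between detergent and cells, although there the cure is added drug. Gephyrin is closer, since what your mixture lacks is membrane lipid.

Neither predicts the particular pattern, which is known for just one ligand pair. Expect the combination to appear to qualify, with strong Gq activation and no Gs. You could then calibrate your whole screen against a false standard.

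With this receptor, Gs coupling can disappear because of detergent while Gq activation looks healthy. Please repeat all three treatments, plus a ligand-free baseline, in 12% bicelles of DMPC:CHAPSO at 2.8:1. I expect Gs to come back. Call a condition Gq-selective only if it remains so there and in cells, measuring IP1 for Gq and cAMP for Gs.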